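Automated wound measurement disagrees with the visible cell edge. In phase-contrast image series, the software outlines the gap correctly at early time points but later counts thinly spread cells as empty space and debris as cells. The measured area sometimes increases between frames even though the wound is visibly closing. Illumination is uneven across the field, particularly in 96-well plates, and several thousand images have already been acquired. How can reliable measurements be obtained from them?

The existing images are probably recoverable by correcting the illumination and replacing simple thresholding with a trained classifier. Thinly spread cells have almost the same brightness and texture as bare plastic, so adjusting a single threshold will rarely fix the whole series.

Work on copies of the raw files. Divide each image by a heavily blurred version of itself, using a Gaussian sigma of several cell diameters, since meniscus shading differs between wells. Crop to a fixed central region, first aligning the frames if the stage drifted.

Next, train an ilastik pixel classifier on 20 to 30 images spanning plates, treatments and time points. Label cells, gap and debris separately, include texture and edge features, and concentrate on the thin lamellae being missed. Batch process everything with the same model. In Fiji or CellProfiler, merge isolated debris into the gap and restrict measurement to the initial wound plus a small margin, which excludes holes elsewhere in the monolayer. Keep all substantial gap fragments, because wounds split as they close.

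Before the full run, compare the output with about 30 separate images traced blind to treatment. Agreement within about 5% of the initial wound area is a reasonable target, provided the error does not vary with time or treatment. Flag larger increases between frames and inspect their overlays. Errors at lamellae call for more training labels, whereas sudden jumps across the field suggest focus or lighting changes. Avoid forcing the curves to decrease, as that hides errors.

Report the slope of area against time over the roughly linear phase, divided by twice the wound length to give edge speed. This avoids relying on the difficult final frames.

If thin cells are still missed, train a small U-Net on corrected masks, or trace four or five time points per well by hand. For future plates, fuller wells or a nearly flat meniscus will improve the phase contrast.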